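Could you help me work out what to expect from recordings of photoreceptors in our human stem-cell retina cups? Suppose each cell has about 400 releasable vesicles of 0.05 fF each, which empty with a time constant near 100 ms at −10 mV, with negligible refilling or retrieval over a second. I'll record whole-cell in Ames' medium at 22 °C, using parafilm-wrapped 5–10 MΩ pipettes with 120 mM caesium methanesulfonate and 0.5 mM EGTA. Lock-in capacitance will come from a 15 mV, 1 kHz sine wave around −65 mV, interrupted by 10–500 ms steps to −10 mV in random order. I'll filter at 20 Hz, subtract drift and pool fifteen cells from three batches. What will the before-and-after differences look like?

The full pool adds 400 × 0.05 fF, or 20 fF. With no refilling or retrieval, a step of duration t should add 20 × (1 − exp(−t/100 ms)) fF, and that increase should persist for the following second.

With a signal this small, it is reasonable to ask whether conductance changes could leak into the capacitance estimate. The large ones occur during depolarization, when you aren't measuring. Both readings are taken around −65 mV, where the small sine wave opens few calcium channels. Caesium suppresses potassium currents, and calcium tails end within milliseconds. A calcium-activated chloride tail could last longer with 0.5 mM EGTA, but a properly calibrated lock-in separates conductance from capacitance to first order, and the residual error fades with the tail. Series resistance has no particular reason to step reproducibly with each pulse. To mimic your signal, an artefact would have to hold steady after the current had returned to baseline, which is unlikely here.

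Your 20 Hz filter needs roughly 50 ms to settle, so skip the immediate transient and average a few hundred milliseconds of the plateau once the tail has subsided. You lose nothing by waiting, since retrieval is negligible. Noise of roughly a few femtofarads may hide the smallest responses in single sweeps, but pooling fifteen cells reduces random error about fourfold. Allow the pool to recover between steps.

You should see upward, sustained capacitance steps of about 1.9 fF after 10 ms, 4.4 fF after 25 ms, 7.9 fF after 50 ms, 12.6 fF after 100 ms, 17.3 fF after 200 ms and 19.9 fF after 500 ms. Plotted against duration, they will follow a saturating exponential with a time constant near 100 ms and a plateau near 20 fF.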